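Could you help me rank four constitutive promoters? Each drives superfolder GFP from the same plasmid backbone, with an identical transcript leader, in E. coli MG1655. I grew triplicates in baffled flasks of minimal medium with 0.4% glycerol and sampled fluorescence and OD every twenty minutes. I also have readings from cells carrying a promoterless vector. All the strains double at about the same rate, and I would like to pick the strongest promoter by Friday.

The standard approach is to compare fluorescence/OD during exponential growth, and its weak point is that the reporter can change independently of the promoter. That is a real concern with heavily expressed EcFbFP or PpFbFP in a medium like yours, where degradation and perhaps limited flavin pull the signal down. Your superfolder GFP is long-lived, needs no flavin, and has oxygen for maturation in those flasks, so go ahead with the normal comparison.

1. For each flask, keep the time points over which ln(OD) rises linearly, and take the slope as μ.
2. Divide fluorescence by OD and subtract the promoterless strain's ratio at similar density. Call the result c.
3. If c is level, calculate output per biomass as μ times its mean. If it is still changing, use c(μ + s), where s is the slope of ln(c) over time.
4. Rank the promoters by mean output, showing the spread among triplicates.

With similar growth rates and level curves, c alone should give much the same order. The data you already have are enough.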